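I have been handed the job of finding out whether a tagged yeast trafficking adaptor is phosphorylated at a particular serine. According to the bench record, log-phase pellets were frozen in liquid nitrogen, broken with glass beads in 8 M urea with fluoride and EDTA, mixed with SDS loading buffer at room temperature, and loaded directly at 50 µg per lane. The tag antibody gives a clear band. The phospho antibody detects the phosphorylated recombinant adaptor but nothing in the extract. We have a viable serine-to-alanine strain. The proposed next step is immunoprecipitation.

A blank phospho lane beside a good total band would make me question the preparation if the cells had been heated in SDS. That treatment can hide at least the occasional site, even with inhibitors present, and enriching from such an extract may just repeat the failure. These cells, however, were broken with beads in urea, and the samples reached the gel without being heated. There is no hot step to test, so I will go ahead with enrichment.

1. I will grow the tagged strain, the alanine mutant and an untagged control under the original conditions, pellet them at 4°C, and freeze them immediately.
2. I will prepare a few milligrams of protein from each by the existing procedure. An extra tagged pellet will receive phosphorylated recombinant adaptor carrying the same tag before lysis, so I can follow recovery.
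3. I will dilute the extracts in cold buffer with phosphatase and protease inhibitors until the urea is below about 1 M, clear them by centrifugation, and save some input.
4. I will incubate them with anti-tag resin for about two hours at 4°C, keep the unbound fractions, and wash three times with inhibitors present.
5. I will elute in SDS loading buffer at room temperature, matching the earlier handling.
6. I will blot input, unbound material and eluate with both antibodies, using the tag signal to confirm that the adaptor really was concentrated.

A convincing phospho band should run with the adaptor, be missing from the mutant and untagged strains, and disappear when a portion of resin is washed free of inhibitors and treated with phosphatase. Excess unphosphorylated recombinant protein should also stay blank.

If the spike comes through but the cellular protein still gives nothing, I will report that phosphorylation was not detected during log-phase growth and try other growth conditions.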